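An immunologist would naturally assume that dendritic cells given no protein have none to show a T cell. For self proteins this can fail: unfed cells may already provoke a strong response, probably by displaying their own copy, so feeding adds little and a real receptor is dismissed. Whenever a preparation has its own source of the test substance, the baseline rises and the substance looks less important than it is.

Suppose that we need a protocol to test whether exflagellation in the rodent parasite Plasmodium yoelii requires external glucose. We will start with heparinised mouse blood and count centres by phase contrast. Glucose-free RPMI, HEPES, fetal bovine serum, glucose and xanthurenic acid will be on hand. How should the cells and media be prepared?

Cells given no glucose are the counterpart of the unfed dendritic cells, with plasma and serum as the unintended sources. These could sustain exflagellation and make glucose seem unnecessary, as 10% serum does in P. falciparum.

Because these sources lie outside the cells, they can be washed away or diluted. Complete removal has a cost in P. falciparum, however, where serum-free exflagellation is erratic even with glucose, probably because an unidentified component is lost. There, 0.1% human serum gives a full response with glucose and none without, adding only about 5 µM against a half-maximal requirement near 100 µM. For P. yoelii, treat this as a starting guess.

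1. Prepare buffered medium with 10%, 2%, 0.1% and no serum, each with and without 2 g/L glucose.
2. Wash away plasma with three quick, equally timed washes at 37°C in the matching medium, serum included.
3. Activate in that medium, and repeat with at least three independent blood samples.
4. Use 0.1% if it consistently matches the 10% control when both have glucose, and gives no centres without glucose. Otherwise, seek a level that meets both conditions.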